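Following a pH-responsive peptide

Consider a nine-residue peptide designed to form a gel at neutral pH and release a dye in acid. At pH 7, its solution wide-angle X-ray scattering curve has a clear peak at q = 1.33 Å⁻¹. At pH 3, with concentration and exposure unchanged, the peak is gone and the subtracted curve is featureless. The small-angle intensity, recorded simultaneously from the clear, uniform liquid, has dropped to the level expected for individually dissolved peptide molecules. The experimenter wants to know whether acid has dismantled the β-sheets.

Begin by converting the peak position with d = 2π/q. The result, 4.72 Å, is the familiar distance between hydrogen-bonded β-strands.

The disappearance of this reflection can mislead when a sample still contains assemblies. Reflections depend on the whole lattice, so fibrils can keep their β-sheets yet pack in a way that gives no peak at the strand spacing. A peak near 6 Å, possibly from sheet stacking, may appear in its place. Such samples require infrared spectroscopy and imaging before anyone claims that the sheets are gone.

In this example, the small-angle measurement removes that concern. Fibrils scatter far more strongly at low angles than the same mass of separate molecules, however their sheets are packed. The acidic sample scatters like single molecules, so it holds no appreciable population of fibrils in which sheets could persist.

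The ordinary reading is therefore correct. Report that acid dissociates the β-sheet assemblies at this concentration, cite the lost reflection together with the fall in small-angle intensity, and proceed to the dye release measurements.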